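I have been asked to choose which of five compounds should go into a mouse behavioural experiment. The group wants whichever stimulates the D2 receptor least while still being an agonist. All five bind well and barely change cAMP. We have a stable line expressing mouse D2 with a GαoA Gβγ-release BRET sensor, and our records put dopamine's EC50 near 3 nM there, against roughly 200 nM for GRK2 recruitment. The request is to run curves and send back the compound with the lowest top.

My first thought was to expect tops around half of dopamine's. But dopamine is some seventy times more potent at GαoA, which suggests a large receptor reserve. I should expect any real agonists among these five to reach about 95-100%, however feeble they looked in cAMP.

With a unit slope, the fractional plateau is τ/(1 + τ), where τ is efficacy in that system. Values of 25 and 100 give 96% and 99%, so a fourfold difference would vanish into pipetting noise. Choosing the lowest top would be nearly random. EC50 won't rescue the ranking, because it also depends on affinity.

I need a less amplified readout to make the choice, so I'll run Gαi1 activation alongside, read both at ten minutes, dose up to 10 µM and leave the fitted maxima free. If the group asks about bias, I'll fit the operational model, subtract dopamine's log(τ/KA) from each compound's, and compare those differences between pathways, with KA being the functional dissociation constant.

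Not every lab sees this saturation, and I can't assume it for our mouse line. Aripiprazole goes on the first plate. If that weak agonist matches dopamine, I'll explain that these tops cannot pick our compound.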